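## DiI misses parts of M6a tubules

Cultured cells overexpressing the membrane protein M6a form thin surface protrusions called tubules. In fixed cells, DiI-C18 (1 µg/ml in PBS) only partly labels the tubules visible by the protein's fluorescent tag. Staining induced and control cells identically looks like a fair comparison, but it risks selectively underestimating the number and length of induced protrusions.

The tubule membrane might disfavour DiI, but this is unproven. Poor dye delivery to structures that hold little membrane could also explain the weak signal.

## Other stains also miss the tips

Filipin and cholera toxin B label these tubules faintly and often miss their tips. Phalloidin misses the distal parts in COS cells, L cells and hippocampal neurons, probably because those parts contain few actin filaments. NBD-C6-sphingomyelin, however, fills the tubules more fully, out to their ends. With other proteins or staining conditions, verify coverage before trusting any stain.

## Tracing the whole protrusion

By default, trace the protein's own tag against a similarly tagged membrane control that does not induce tubules, matching expression and surface delivery. One workable recipe is to count protrusions longer than 5 µm.

If you need a shared stain, use NBD-C6-sphingomyelin with red-tagged constructs. Fix in 4% paraformaldehyde for 30–60 minutes, then stain at 5 µM in PBS for 1–3 hours at room temperature. The dye is not strongly concentrated in tubules, and its accuracy for counts and lengths is unproven.

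If you stain M6a with an antibody, fix first. At least one anti-M6a antibody collapses live tubules within tens of seconds, although another reportedly does not.

## Fixation can remove protrusions

Fixation itself shortens or removes protrusions in some cells, although trends between groups can remain detectable. In at least one cell line overexpressing a different membrane protein, 4% paraformaldehyde removes about half the filopodia. M6a tubules are present after fixation, but it is unproven that all survive intact. Comparing stain with tag cannot reveal protrusions lost from both channels.

Before relying on fixed samples, image the tag in about 5–10 live cells per group, then fix, stain if needed, and re-image the same cells, exposing for the thin protrusions. Trace each channel independently, and drop any stain that misses tagged protrusions or tips. If tag counts or lengths fall in either group by more than repeat-tracing error and normal frame-to-frame change, measure both groups live with fast, gentle imaging. Otherwise, use fixed samples.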